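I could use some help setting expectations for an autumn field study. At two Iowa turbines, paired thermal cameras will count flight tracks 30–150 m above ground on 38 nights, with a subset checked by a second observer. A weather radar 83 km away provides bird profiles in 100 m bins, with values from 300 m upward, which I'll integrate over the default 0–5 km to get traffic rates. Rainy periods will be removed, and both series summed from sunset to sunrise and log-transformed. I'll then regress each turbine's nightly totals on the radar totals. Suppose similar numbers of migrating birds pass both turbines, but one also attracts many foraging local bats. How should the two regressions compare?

A thermal camera registers warm moving bodies, so both birds and bats produce tracks, and one circling bat can produce many. The radar profile mainly reflects broad migration and is barely affected by bats at one turbine. Without bats, the two regressions should be similar. Without any link between low flights and regional migration, both should be nearly flat.

One concern is that the radar samples a different place and mostly higher air. Its 300 m floor may be above sea level, which is near ground level in much of Iowa, but low coverage is limited either way. This mismatch adds scatter, yet both turbines share the same predictor, so it should not reverse their ranking unless it erases the relationship altogether. Large nightly swings in regional migration make that unlikely.

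Bats could also mimic migration if their activity rose on the same nights. To preserve the slope, however, their tracks would need to rise almost proportionally with bird traffic. Local foraging follows warmth, light winds and insects, while heavy autumn migration often follows cold fronts with northerly winds, so such close tracking is improbable.

The bat-rich turbine should therefore have higher counts, a higher fitted line especially on quiet nights, a shallower log-log slope and probably a lower R². As a rough illustration, adding 100 bat tracks to bird counts of 10 and 1,000 compresses a hundredfold range to tenfold, halving the slope. Variable bat activity adds further unexplained variation. The weaker relationship would reflect dilution by bats, despite similar bird passage.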